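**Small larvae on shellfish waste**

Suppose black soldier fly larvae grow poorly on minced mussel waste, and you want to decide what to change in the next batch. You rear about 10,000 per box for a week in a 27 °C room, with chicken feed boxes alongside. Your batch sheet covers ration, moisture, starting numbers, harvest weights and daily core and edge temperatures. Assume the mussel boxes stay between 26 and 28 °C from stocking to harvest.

Troubleshoot the feed and husbandry in the ordinary way. These boxes do not need cooling.

Temperature complicates the diagnosis when a bulk feed warms itself. Spent grain and rapeseed cake do this early, and cores of different diets can be more than 20 °C apart around day three while looking alike at harvest. A room thermometer or final reading would miss that. Here, however, the daily record covers the whole week, and the mussel waste stays close to a suitable room temperature throughout. Overheating cannot account for the small larvae.

1. Check the starting stock. Confirm that all boxes received larvae of the same age, batch and number. Poor growth in the chicken feed boxes too would point towards a shared stock or handling problem.

2. Count survivors, or estimate them from a weighed subsample. Divide total larval mass by that number to distinguish slow growth from deaths or escapes.

3. Recalculate the ration as dry feed per larva. Multiply wet feed mass by its dry matter fraction, subtract any shell, and divide by the starting count. A heavy ration can contain little edible material.

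4. Inspect the substrate for pooled liquid, dry crusts and compacted patches. Correct the water content or structure as needed.

5. Review the supply. Ask about storage time, salt and preservatives, and have the composition analysed if it is uncertain. Treat these as possibilities to test.

6. Change the most plausible factor alone, such as the ration or the share of a blended feed. Run three modified boxes beside three unchanged ones at the same larval density, and keep filling in the batch sheet, since a new blend may warm differently.

7. Compare mean larval weight, survival and total harvest. Adopt the change if it improves the harvest by more than the scatter among replicate boxes. Otherwise, move on to the next factor.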